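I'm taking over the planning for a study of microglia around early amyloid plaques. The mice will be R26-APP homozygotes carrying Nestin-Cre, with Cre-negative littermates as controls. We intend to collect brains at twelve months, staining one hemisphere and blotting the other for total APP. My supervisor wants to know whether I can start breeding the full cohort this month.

What could leave me with a year's worth of mice and no human APP? The case I know about involves tetO-APP under CaMKIIα-CreER or Thy1-CreER, where Cre has to act through a tTA converter. There ztTA produces no detectable human APP in young adult cortex despite its good reputation with reporters, and ROSA-LNL-tTA is the one to use.

Our allele is R26-APP. Cre activates it directly, so there is no tTA step and no converter for me to choose or test.

That leaves dose and timing, and the plan already fits both. With Nestin-Cre, homozygotes make three to four times the endogenous amount of APP and develop their first plaques after about nine months of expression. A twelve-month harvest suits a study of early deposits. Heterozygotes would reach only about twofold and still lack plaques then, so homozygotes are the right animals.

At harvest I'll report the usual figure, total APP/GAPDH divided by the control mean. I'll tell my supervisor yes and set up the matings this month.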